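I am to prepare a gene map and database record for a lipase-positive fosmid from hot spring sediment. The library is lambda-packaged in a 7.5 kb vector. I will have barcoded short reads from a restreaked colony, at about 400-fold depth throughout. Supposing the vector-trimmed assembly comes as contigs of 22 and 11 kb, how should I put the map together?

Thin coverage is the obvious worry, but at that depth throughout, more of the same reads are unlikely to help.

What bothers me is that I would be drawing one object without having counted its components. A method blind to joins reports fewer, larger units than really exist. Purified gene delivery viruses do this in light scattering: they cluster, probably through their coat sugars, and several register as one big particle. My big particle would be a 33 kb "locus" made of two fragments. A continuous map would then invent neighbours, possibly from different species.

The particular danger is a circle arranged as vector, first insert, vector, second insert. The assembler would collapse the identical backbones, and trimming would hide the evidence. I can't take comfort from 33 kb, because that circle would be 48 kb and still packageable.

I'll start with the untrimmed reads and count contig ends that meet vector. One interrupted insert should give two, whereas separate inserts should give four. Then I'll assemble long reads with vector retained, insisting on reads across each entire backbone, and check that a diagnostic digest sums to the assembled length. If vector separates the contigs, I'll draw two maps and classify each independently. Until then, the record will say two contigs, linkage in the source DNA unknown.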